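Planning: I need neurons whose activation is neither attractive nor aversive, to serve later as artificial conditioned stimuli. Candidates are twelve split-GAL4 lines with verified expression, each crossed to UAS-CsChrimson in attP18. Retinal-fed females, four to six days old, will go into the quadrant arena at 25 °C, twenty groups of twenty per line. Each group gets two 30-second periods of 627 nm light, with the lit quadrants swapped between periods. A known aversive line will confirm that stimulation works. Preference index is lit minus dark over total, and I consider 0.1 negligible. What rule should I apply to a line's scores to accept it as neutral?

My first thought is an equivalence rule, since merely failing to differ from zero would reward noisy lines. I could require the 90% confidence interval, with groups as replicates, to fall within ±0.1. But centring that window on zero assumes that flies would score zero if the targeted neurons did nothing.

The light reaches more than CsChrimson. Warming should be slight over thirty seconds at ordinary intensities, and swapping quadrants cancels any fixed preference for one part of the arena. Vision is harder to dismiss. Flies are only weakly sensitive at 627 nm, but stimulation light is bright, and the alternative is darkness. Any attraction to it follows the lit quadrants through the swap. If it contributed, say, 0.15, I would reject neutral lines and accept one whose mild aversiveness cancelled the attraction. My aversive control would still avoid the light and reveal nothing of this.

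I therefore need a measured baseline. Siblings raised without retinal are tempting, but they can retain some channel activity, and the supplement also feeds visual pigment. Empty split-GAL4 crossed to the same attP18 effector and fed retinal is a closer match, and includes any leaky expression from the insertion.

Subtraction costs precision, though. Twenty independently choosing flies give a standard deviation near 0.22, or about 0.16 over two independent periods. With twenty groups on each side, the interval on the difference would be roughly ±0.08, so even truly neutral lines would usually fail. Sixty shared control groups bring that below ±0.07 and let about half pass, which I can accept because I need only a few trustworthy lines.

I will interleave sixty empty-driver groups across the candidates' test days and accept a line only when the 90% interval for its difference from that control lies wholly between −0.1 and +0.1. The response to the light alone may prove small, but with such a narrow margin I am confident it has to be measured.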